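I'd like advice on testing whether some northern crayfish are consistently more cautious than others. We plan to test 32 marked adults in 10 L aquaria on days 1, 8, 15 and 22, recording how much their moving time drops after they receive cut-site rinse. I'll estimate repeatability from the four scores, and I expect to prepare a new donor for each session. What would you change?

I would try one frozen pool, because a new donor each week changes the stimulus along with the occasion. Freezing has a reputation for destroying alarm cue, but northern crayfish rinse remains active for about a month at −20°C. A pool holds donor identity constant, although whether it makes responses more consistent is an open question.

Collect 100 mL of cut-site rinse from each of at least three euthanized donors, male and female. Filter, combine and immediately freeze one tube per session. Dilute thawed rinse a hundredfold, to one donor per 10 L, and give each aquarium 20 mL within 3.5 hours.

Frozen cue hasn't performed alike in all labs, so first age a trial batch for 22 days. Using spare animals, compare it with water and fresh rinse at the same dilution. Supply food odour before baseline and test, and score each individual's change.

Should thawed rinse be weaker, strengthen the dose or stay with fresh. Should it equal fresh and outdo water, supply all four sessions from one newly frozen pool.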